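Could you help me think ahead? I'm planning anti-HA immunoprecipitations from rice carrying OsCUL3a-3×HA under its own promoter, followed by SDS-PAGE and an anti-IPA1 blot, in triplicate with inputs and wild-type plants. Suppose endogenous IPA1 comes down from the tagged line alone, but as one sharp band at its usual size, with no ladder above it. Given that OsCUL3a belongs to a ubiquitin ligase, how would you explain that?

Let's follow one IPA1 molecule. If it is a substrate, it docks on the cullin, probably through a BTB adaptor, and waits there unmodified until the first ubiquitin arrives. Once it has a chain, it is soon removed and degraded. At any instant, then, we expect few molecules to carry chains, and those few are spread over many sizes.

Now we grind the tissue. ATP is diluted and ubiquitination largely stops, while deubiquitinases keep working through the hours on the beads unless we inhibit them. Our molecule probably reaches the gel bare, whatever its history. Those effects are easily large enough to hide a ladder. Equally, it may be a partner or regulator that was never ubiquitinated, and we would see the same band.

Could we be looking at antibody heavy chain, which runs in roughly the same region, or at IPA1 sticking to beads? Either would also appear in the wild-type precipitation, so with comparable inputs we can set both aside.

So we read the band as IPA1 associating, directly or indirectly, with OsCUL3a, with the recovered pool mostly unmodified. That is the ordinary result for this experiment, and the missing ladder neither shows nor excludes that IPA1 is a substrate. To settle that, we would treat with MG132, lyse under denaturing conditions with N-ethylmaleimide, precipitate IPA1 and blot for ubiquitin, comparing wild type with an oscul3a mutant. Less ubiquitinated IPA1 and slower turnover in a cycloheximide chase in the mutant would support its being a substrate.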